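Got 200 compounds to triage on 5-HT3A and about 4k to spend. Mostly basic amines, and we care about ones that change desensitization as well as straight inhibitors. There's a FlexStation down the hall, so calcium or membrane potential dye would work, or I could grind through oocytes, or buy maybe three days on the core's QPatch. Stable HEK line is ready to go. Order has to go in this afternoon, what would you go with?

I'd order the membrane potential dye, screen everything on the FlexStation, and save most of the money for about two QPatch days on the best 20 to 30. The receptor mainly passes sodium, so this usually gives a robust signal. Calcium dye is the better choice if your line already responds well with it.

Run duplicates at 1 and 10 µM. Read during compound addition to catch agonists and artifacts, incubate for 10 to 15 minutes, then add EC80 serotonin and read for two to three minutes. Repeat at EC20 for potentiators. Include vehicle and ondansetron on each plate, plus 5-hydroxyindole as a control for slowed desensitization. Basic amines can disturb both dye and resting potential, so counterscreen on parental HEK cells with a KCl challenge. Add those controls and poly-D-lysine black, clear-bottom plates to today's order.

Dye reports desensitization poorly, so advance compounds that change trace shape and a few apparent negatives alongside the inhibitors. On the QPatch, measure peak, decay during about 10 seconds of serotonin, and recovery.

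If missing a pure desensitization modifier is unacceptable and the core already runs your line, spend all three days screening at one concentration instead. Keep oocytes for the final handful.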